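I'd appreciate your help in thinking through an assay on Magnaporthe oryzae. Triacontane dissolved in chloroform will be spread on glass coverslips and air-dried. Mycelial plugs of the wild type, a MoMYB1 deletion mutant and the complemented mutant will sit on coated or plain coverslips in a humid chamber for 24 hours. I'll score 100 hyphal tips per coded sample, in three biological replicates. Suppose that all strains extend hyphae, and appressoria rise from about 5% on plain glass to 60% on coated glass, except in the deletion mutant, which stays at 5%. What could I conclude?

My first thought is that the coated coverslips have met chloroform as well as triacontane, so the solvent could be the inducer. It would have to persist in sufficient quantity to drive a twelvefold rise. But chloroform boils at about 61°C, and a thin layer evaporates within minutes, with little retained by glass or a thin crystalline alkane film. Nonvolatile residue from clean solvent should be negligible beside the wax. A chloroform-only coverslip is a cheap confirmation, and I'd expect it to score near 5%.

Next I wonder whether the mutant is simply too sick to respond. Slower growth could delay development, but it extends hyphae, you score per tip, and it shows no rise at all. A modest growth defect is unlikely to erase a 55-point response, although a 48-hour reading would distinguish a long delay from a block. Rescue by complementation ties the defect to MoMYB1.

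Finally, triacontane makes the glass hydrophobic as well as presenting a wax molecule. Both are plausible cues, so this limits what I can say about the mechanism, while leaving the induction itself intact.

I would conclude that a triacontane coating induces appressoria at hyphal tips, and that MoMYB1 is required for that response within 24 hours. I wouldn't yet call it a wax-sensing gene, since it could act in downstream signalling or appressorium construction. Testing a wax-free hydrophobic surface and adding cAMP would help locate the defect.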